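Two pieces of dried plasma give different protein readings, and it is easy to blame the donors. Yet on glass-fiber separation strips, recovery is highest next to the red cells, although nobody knows why. Pieces from different positions can disagree even when the blood is identical.

Whenever an apparently uniform source has unlike parts, comparisons depend on which part each sample represents.

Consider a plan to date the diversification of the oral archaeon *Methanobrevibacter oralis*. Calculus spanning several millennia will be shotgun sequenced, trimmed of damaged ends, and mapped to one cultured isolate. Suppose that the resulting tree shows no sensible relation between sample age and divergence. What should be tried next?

Reads that map together resemble the plasma zone: they look like one material but may comprise several. If different species dominate different periods, their divergence will inflate branch lengths and could bury a real clock signal.

That needs checking here, but there is a firm precedent. *Candidatus* Tannerella abscondita, frequent in ancient calculus, maps to *T. forsythia* while lacking prtH and forsylisin, creating a false history of virulence gain.

A strip can be recut at a standard position, whereas species must first be identified. Assemble and bin each sample, add genomes from across *Methanobrevibacter*, and cluster at 95% average nucleotide identity. If hidden species are responsible, the discordant samples should fall into separate clusters that also form clades. Give each cluster its own reference and alignment, and repeat the clock test within it.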